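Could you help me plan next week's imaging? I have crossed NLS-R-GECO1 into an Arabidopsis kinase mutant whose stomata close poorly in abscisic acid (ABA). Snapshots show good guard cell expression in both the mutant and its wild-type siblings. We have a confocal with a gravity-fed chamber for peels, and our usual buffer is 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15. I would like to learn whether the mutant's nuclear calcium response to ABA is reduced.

Use your usual buffer to open the stomata, then record in a second batch made without CaCl₂. Although 20 µM sounds negligible, it can sustain nuclear fluctuations even in 50 mM KCl. Your mutant could produce these normally while responding poorly to ABA, hiding the defect. They also push up baseline fluorescence, making true responses look smaller.

1. Start with a pilot. Image peels in each batch for the whole planned duration, including a vehicle switch. Nuclei should be quiet without calcium. If they are active, check for residual calcium in the tubing and for focus drift. Make sure wild-type siblings still react to ABA.
2. On experimental days, give peels three hours of light in your usual buffer. Stagger them so that none has to wait without calcium, which could blunt its response.
3. Mount a peel and flow in 10 mM MES, 50 mM KCl and 1% sucrose at pH 6.15. A chelator is unnecessary. Acquire a frame every ten seconds for five minutes.
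4. Switch to 20 µM ABA in that same solution for 45 minutes. Making the ABA up in your usual buffer would deliver two stimuli at once. Should the response prove to require external calcium, include a control that receives only the restored calcium.
5. Close with five minutes in 100 mM CaCl₂. A silent mutant nucleus is informative only if its sensor works.
6. Convert each trace to y = (F − F₀)/F₀, taking F₀ as the average of the first 30 frames. Count peaks that climb and drop by 0.5 or more, provided that clears your noise. Total (y₁ + y₂)(t₂ − t₁)/2 over adjacent frames for the area, and compare genotypes on both measures.

Please keep the pilot even if time is tight. This advice rests on one group's experience with this sensor, and nobody has established the mechanism or how little calcium is enough to trigger the activity.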